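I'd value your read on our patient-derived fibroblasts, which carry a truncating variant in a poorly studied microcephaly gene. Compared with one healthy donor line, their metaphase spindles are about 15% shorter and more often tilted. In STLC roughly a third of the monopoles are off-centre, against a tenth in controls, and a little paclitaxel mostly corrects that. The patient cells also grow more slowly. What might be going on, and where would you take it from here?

My best guess is altered microtubule dynamics. Paclitaxel-correctable, off-centre monopoles can reflect faster plus-end growth, but also loss of an assembly promoter, though that may not hold in fibroblasts. A centrosome or astral anchoring defect also fits, and any of these could disturb neural progenitor divisions. With only one control, though, donor or passage differences remain possible.

- First, repeat blind with three passage-matched controls, and re-express the wild-type gene or correct the variant.
- Track EB3 comets in about 20 monopoles per line, with and without paclitaxel, to see whether growth is faster and normalises. Also time spindle regrowth after an hour on ice, including time zero. Slower recovery would suggest weakened assembly.
- Stain for centrin, pericentrin, astral microtubules and NuMA, which become the priority if dynamics are normal.
- Film divisions and stain for p21, since prolonged mitosis can trigger p53-dependent arrest and explain the slow growth.

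If genetic rescue works, move to isogenic iPSC-derived neural progenitors.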